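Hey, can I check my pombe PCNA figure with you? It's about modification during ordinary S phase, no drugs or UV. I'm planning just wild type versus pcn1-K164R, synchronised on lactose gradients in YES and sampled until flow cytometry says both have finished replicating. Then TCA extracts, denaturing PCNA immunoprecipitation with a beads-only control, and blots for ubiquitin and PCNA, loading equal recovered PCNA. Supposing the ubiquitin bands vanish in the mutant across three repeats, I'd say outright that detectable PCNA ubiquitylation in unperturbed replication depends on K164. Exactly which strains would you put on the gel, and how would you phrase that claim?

The first issue is whether there will be a signal to lose. Fission yeast ubiquitylates PCNA during normal S phase, so wild type should give bands without drugs or UV. Lactose gradients select small G2 cells without an arrest, making replication stress from the synchronisation a small concern.

Next is whether the bands could belong to something else. TCA extraction limits deubiquitylation, denaturing immunoprecipitation strips away associated proteins, and the beads-only control reveals nonspecific binding. Poor recovery of mutant PCNA could mimic loss of modification, but loading equal recovered PCNA deals with that.

Another lysine might also carry ubiquitin, but a detectable amount independent of K164 would leave bands in the mutant, contrary to the supposed result. The substitution also prevents SUMO attachment at that position, which would complicate a phenotype, but the ubiquitin blot identifies the modifier here. Deletions of rhp18 or rad8 would address which enzymes act, and the claim names none.

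That leaves the possibility of missing S phase in the mutant. Sampling until both strains finish replication covers a delay. Because fission yeast replicates around septation, before the daughters separate, the flow profiles need their usual careful reading, but this calls for no extra strain.

The design is very likely sufficient as it stands. The gel should carry wild type and otherwise isogenic pcn1-K164R, with the beads-only control alongside. If all three repeats behave as supposed, the claim can read: "Detectable ubiquitylation of PCNA during unperturbed S phase in S. pombe depends on lysine 164."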